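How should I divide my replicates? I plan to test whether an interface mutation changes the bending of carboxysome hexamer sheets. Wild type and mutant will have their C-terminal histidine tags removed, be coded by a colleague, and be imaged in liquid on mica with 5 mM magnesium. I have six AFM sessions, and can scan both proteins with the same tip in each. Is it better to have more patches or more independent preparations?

Best answer: Tip variation is what most people would raise, but sharing a tip within each session largely deals with that.

Before counting anything, notice that both groups pass through a mounting step that can constrain the very property being compared. If a support presses two soft specimens into one shape, their difference is gone before sampling begins, and replication just gives a more precise zero.

Your support is mica, and cleaved hexamers that are coaxed onto it with magnesium and heavier loading can form flat sheets. Direct adhesion is probably responsible. Both proteins might look identical in all six sessions, and you would wrongly decide that the interface has no role in bending.

Skip the cleavage, and give both proteins the same tag and linker, so that each is flexibly tethered in the same way. Use phosphate or MES at pH 6.5 to charge the histidines, and drop the magnesium. Spend the first session finding a load, starting at 50–100 ng, that leaves separate islands standing slightly taller than the hexamer itself, and see whether either protein curves. Spread the other five over at least three independent preparations of each. Measure rim slopes on individual tethered patches, and treat the preparation as your replicate.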